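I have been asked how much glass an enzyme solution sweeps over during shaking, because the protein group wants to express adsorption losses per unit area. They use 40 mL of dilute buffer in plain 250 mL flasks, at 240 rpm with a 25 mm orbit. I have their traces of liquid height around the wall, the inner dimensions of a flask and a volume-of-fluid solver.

My first instinct is to stack a cone on a quarter torus, run it and integrate the swept area. But that area depends on crest height, and that construction leaves a crease which real glass lacks. A static estimate would tell me to ignore a submillimetre offset. Moving liquid has to cross it, though, which is probably why crest and tail can come out as much as 15 mm low. I would underestimate the area and overstate adsorption per unit area.

So I will carry the corner arc, radius r, past vertical by the cone angle α. With maximum inner radius R, the cone then starts at height r(1 + sin α) and radius R − r(1 − cos α).

Before integrating, I will overlay the 0.5 liquid-fraction contour on their traces, judging front, crest and tail separately. A crest up to 3 mm low is acceptable. A sagging tail with a shoulder at the join sends me back to the drawing, since adjusting contact angle or surface tension, or resolving the water film, should gain little. The penalty at our speed is uncertain, and running both walls would reveal it.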